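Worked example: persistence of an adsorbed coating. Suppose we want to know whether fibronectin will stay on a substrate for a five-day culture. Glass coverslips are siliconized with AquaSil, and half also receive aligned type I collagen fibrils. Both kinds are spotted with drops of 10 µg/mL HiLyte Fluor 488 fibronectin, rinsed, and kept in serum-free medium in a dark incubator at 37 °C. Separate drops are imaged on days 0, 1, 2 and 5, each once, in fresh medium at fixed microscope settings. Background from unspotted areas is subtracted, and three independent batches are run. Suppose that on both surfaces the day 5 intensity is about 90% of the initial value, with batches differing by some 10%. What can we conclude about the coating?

The coating is largely retained for five days under these conditions, both on siliconized glass and on glass carrying collagen fibrils. The apparent loss of 10% is about as large as the variation between batches, so we cannot distinguish a slight loss from none, but most of the fibronectin clearly stays in place.

The question to ask of any fluorescence time course is whether brightness still tracks the amount of protein on the surface. Photobleaching could break that link if the same area were illuminated repeatedly. Here each drop is imaged only once and otherwise kept dark, so every time point receives the same brief exposure. Any slow deterioration of the dye would lower the signal and make retention look worse, and there is only about 10% of loss to explain in total. Fresh medium removes released protein that might otherwise contribute light, while fixed settings and background subtraction make the days comparable.

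The result also makes physical sense. Fibronectin is a large protein that adsorbs to a hydrophobic surface through many contacts at once, and it has a specific collagen-binding region. Desorption is therefore slow, especially without serum proteins competing for the surface.

Both substrates can be used for the five-day serum-free culture with the expectation that roughly nine-tenths of the coating will withstand incubation in the medium.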